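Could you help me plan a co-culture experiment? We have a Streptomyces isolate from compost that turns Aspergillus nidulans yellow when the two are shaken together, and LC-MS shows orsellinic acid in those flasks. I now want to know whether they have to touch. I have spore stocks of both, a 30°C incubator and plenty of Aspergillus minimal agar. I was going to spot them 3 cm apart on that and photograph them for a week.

Change the plates first, because the fungus needs to be sparse. Even minimal agar supports dense mycelium on which induced colour is barely visible, possibly because each cell gets too little inducer. You could wrongly conclude that contact is required.

1. Pour agar with no added carbon or nitrogen, using 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre.
2. Cut two opposing 15 mm wells. No best spacing is established, so try several.
3. Fill one with your minimal agar, containing 1% glucose, 10 mM nitrate and any supplements the strain needs.
4. Fill the other with M79 agar, containing 10 g glucose, 10 g peptone, 1 g casamino acids, 2 g yeast extract and 6 g NaCl per litre, at pH 7.2.
5. Put 1 µL of fungal spores at 5 × 10⁶/mL on the first plug and 1 µL of bacterial spores at 5 × 10⁸/mL on the second. Prepare fungus-only plates too.
6. Incubate at 30°C for about seven days. Look for yellow in the thin mycelium facing the bacterium before the colonies meet, with the far side uncoloured.

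Resist enriching the agar to prevent starvation pigment, since the fungus-only plates will tell you whether that occurs. If induction is faint, try thinning the fungus further.

Hidden hyphae can bridge a gap, so repeat with the bacterium enclosed in dialysis tubing, expecting weaker colour. To identify the pigment, cut 1 cm squares across both colonies and extract each in 3 mL of acetonitrile, acetic acid and water (79:1:20). Compare absorbance at 400 nm with orsellinic and lecanoric acid measured by LC-MS.

The evidence for this layout is qualitative and comes from one pairing, so run a few of your ordinary plates alongside to see whether it helps with your isolate.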